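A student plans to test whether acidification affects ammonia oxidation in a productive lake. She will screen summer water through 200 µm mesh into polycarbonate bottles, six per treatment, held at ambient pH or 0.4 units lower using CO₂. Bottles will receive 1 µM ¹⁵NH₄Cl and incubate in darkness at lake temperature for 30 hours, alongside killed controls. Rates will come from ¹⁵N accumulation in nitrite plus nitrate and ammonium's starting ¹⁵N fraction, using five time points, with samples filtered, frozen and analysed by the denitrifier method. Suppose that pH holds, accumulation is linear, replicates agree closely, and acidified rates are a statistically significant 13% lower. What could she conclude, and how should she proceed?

Several possible artefacts are already covered. Darkness removes photosynthetic pH drift, killed controls capture abiotic transfer of label, and measuring nitrite plus nitrate makes the result insensitive to changes in nitrite oxidation. The tracer may stimulate oxidation if ambient ammonium is scarce, but both treatments receive the same addition. Lowering pH by 0.4 units also cuts free ammonia by roughly 60%, although that is a mechanism of acidification rather than a confounder.

The harder issue is using ammonium's starting ¹⁵N fraction for all 30 hours. A 200 µm mesh admits bacteria, protists and small zooplankton, which release unlabelled ammonium. In productive summer water, they can turn over a micromolar pool within hours to days. The nitrifiers' substrate therefore becomes less enriched, and if acidification alters ammonium release or uptake, identical oxidation rates could yield different amounts of labelled product.

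Linear accumulation argues against severe dilution, but a 13% difference needs little curvature. As a rough illustration, enrichment falling steadily by an extra quarter over the incubation would explain the whole effect, while shifting the midpoint from a straight line by only about 4% of the final signal. Nitrifier growth could mask even that. Close replicates would share the bias, and killed controls do not regenerate ammonium biologically.

She can confidently conclude that acidification reduced labelled product accumulation by 13%, but attributing this to slower oxidation carries a real risk of error. I would make one addition: measure ammonium's ¹⁵N fraction and concentration at every time point in both treatments, then recalculate rates using each interval's mean enrichment. Spare frozen filtrate may suffice; otherwise, she should repeat the incubation. I am fairly sure some dilution will occur, but unsure whether it differs with pH. If the gap survives correction, it supports modest, short-term inhibition in this water.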